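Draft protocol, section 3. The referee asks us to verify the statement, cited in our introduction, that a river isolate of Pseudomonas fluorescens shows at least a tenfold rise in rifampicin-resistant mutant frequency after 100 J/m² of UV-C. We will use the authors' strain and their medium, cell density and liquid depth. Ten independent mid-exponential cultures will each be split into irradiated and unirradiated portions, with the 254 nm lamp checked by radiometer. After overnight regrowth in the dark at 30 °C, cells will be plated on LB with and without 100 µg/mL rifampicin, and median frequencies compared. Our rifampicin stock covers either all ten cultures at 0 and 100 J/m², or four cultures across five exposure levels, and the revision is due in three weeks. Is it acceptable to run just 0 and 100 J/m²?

Let's start with what the referee wants tested, which is a rise of at least tenfold at one stated exposure. A dose series would help if our 100 J/m² might be biologically different from the authors', because mutant yield can level off or fall as killing increases. But we are matching their strain, medium, density and depth, which takes care of sensitivity and shielding, and we are checking the lamp by radiometer.

Next we should ask whether our two portions differ in anything besides induced mutations. The irradiated one will have fewer survivors and will go through more divisions overnight. Those extra divisions add some spontaneous mutants, but accumulation is roughly proportional to generations, so they are an unlikely source of a tenfold rise. Killing could also leave few founders and make counts erratic, but that argues for more independent cultures. We divide by viable counts on plain LB, so unequal final densities are accounted for.

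Could we miss a real effect? Light can reverse UV lesions, and new mutations need time to be fixed and expressed before rifampicin selection. Overnight regrowth in the dark addresses both. Could an early spontaneous mutant fake an effect? Splitting each culture gives both portions the same history, and medians across ten cultures resist the occasional jackpot. With only four cultures, our median would be much shakier, and we would have spent the stock on exposures that the statement does not concern.

So yes, we should run all ten cultures at 0 and 100 J/m² as drafted. We can be confident that this is the right test of the claim, whichever way the result falls.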